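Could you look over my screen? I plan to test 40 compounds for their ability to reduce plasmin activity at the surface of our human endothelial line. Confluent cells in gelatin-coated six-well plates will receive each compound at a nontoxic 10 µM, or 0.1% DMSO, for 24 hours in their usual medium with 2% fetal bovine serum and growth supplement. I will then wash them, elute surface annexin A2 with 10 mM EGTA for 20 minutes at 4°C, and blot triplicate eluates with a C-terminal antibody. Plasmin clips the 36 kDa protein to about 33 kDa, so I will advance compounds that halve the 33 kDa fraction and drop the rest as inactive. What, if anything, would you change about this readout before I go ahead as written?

The readout depends on whether the 33 kDa band in these particular cultures is made by plasmin. That plasmin can produce it does not establish this.

Several concerns are minor. A C-terminal antibody should recognize both intact and N-terminally clipped annexin A2, and the clipped core retains its calcium-dependent membrane binding, so EGTA should release it. Taking a fraction within each lane largely cancels loading differences. DMSO is matched, and the nontoxic dose makes compound-induced leakage unlikely.

The source of the baseline band is harder to settle. No plasminogen is being added, so the supply is essentially the 2% serum, which also brings plasmin inhibitors. Endothelial cells make plasminogen activator, but also abundant PAI-1. Plasmin activity could therefore be low. Meanwhile, the annexin A2 tail is susceptible to other proteases, which can leave a core of similar size, either in culture or during sample handling.

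If those routes supplied more than half of the clipped fraction, even complete plasmin inhibition could not halve it. Old fragment persisting through the 24 hours could have the same effect. The DMSO lanes would look clean and the triplicates would agree, yet real inhibitors would be discarded. Adding purified plasmin as a positive control would not resolve this, because it would show only that plasmin can generate the band.

What is needed is evidence that blocking plasmin removes the band under the exact screening conditions, and the plan contains no such test.

The recommended change is to run one pilot before using the compounds, comparing vehicle with an excess of aprotinin and, separately, the more selective α2-antiplasmin for 24 hours. Aprotinin matters because surface-bound plasmin is partly protected from antiplasmin. If blockade lowers the fraction by well over half, proceed with aprotinin as a control on every blot. Otherwise, replace the readout with a fluorogenic plasmin substrate assay on washed cells supplied with plasminogen. A substantial plasmin-independent background is a plausible risk, not an established fact, but it is likely enough that no compound should be called inactive until the pilot passes.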